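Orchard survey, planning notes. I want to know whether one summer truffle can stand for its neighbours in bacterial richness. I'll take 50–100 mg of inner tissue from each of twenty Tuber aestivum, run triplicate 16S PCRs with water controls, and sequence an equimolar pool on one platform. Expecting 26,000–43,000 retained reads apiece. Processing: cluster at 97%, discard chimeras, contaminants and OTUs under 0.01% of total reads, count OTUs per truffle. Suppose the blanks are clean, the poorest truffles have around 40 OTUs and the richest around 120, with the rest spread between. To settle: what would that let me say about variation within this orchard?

I'm borrowing a method built for bacteria-rich material such as soil and faeces, so I first ask whether truffle flesh supplies enough bacterial template without host DNA swamping it. It should. The interior is densely colonised, and a fungus has no chloroplasts to steal reads. Clean blanks and tens of thousands of retained reads would support that.

Could uneven depth create the spread? My deepest library has only about 1.65 times the reads of my shallowest. Even if OTUs accumulated in direct proportion to reads, 40 would become only 66. Accumulation curves flatten, and my filter removes OTUs with fewer than roughly 70 reads across the study, so the real effect should be much smaller. Rarefying to 26,000 reads should leave most of the spread intact.

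I could therefore say that detectable bacterial richness in inner tissue varies about threefold among the truffles sampled in this orchard, and that one truffle sampled this way is a poor stand-in for its neighbours. The counts would describe the OTUs passing my filter in a small piece of each truffle, and would leave the cause of the variation open.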